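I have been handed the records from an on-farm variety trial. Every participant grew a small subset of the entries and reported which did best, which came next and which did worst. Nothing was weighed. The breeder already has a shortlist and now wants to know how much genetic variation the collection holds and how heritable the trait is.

My first question is how many farms grew each entry. Roughly 30 usually serve if the genetic standard deviation (SD) is under twice the residual SD, but a wider spread may demand over 100.

I will estimate means with a Thurstonian model, setting residual variance to one, and derive quasi-variances q, which express each mean's uncertainty. Genetic variance then comes from a restricted maximum likelihood fit with random entries and weights 1/q.

I cannot simply accept that output. Entries that hardly ever lose, or hardly ever win, have enormous q and barely count, so the SD tends to shrink. I will plot q against the means and look for soaring ends. Dropping those entries would also cut the spread, so my options are more farms or reporting order alone.

Because the guideline comes from a narrow set of simulations, I will simulate this layout too, including SDs larger than my estimate. If it recovers them, I can report heritability as 1 − v/(2 × genetic variance), with v the mean prediction error variance of pairwise differences.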